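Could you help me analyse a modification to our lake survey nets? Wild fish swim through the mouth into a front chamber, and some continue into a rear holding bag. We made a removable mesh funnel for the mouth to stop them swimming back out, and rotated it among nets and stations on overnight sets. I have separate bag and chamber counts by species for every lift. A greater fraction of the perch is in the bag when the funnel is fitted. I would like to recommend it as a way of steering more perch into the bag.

Base the recommendation on perch in the bag per night. The funnel sits across the entrance, so it may discourage fish from coming in. If the front chamber holds fewer perch, the bag's fraction goes up even when it gains no fish at all. Rotating the funnel does nothing to remove that ambiguity.

1. For every lift, write down the bag count B, the chamber count C and B+C. Keep species apart, retain empty lifts, and average each count with and without the funnel.

2. Fit a count model, such as a negative binomial regression, to each of the three, with terms for funnel, net, station and date. Obtain funnel-to-plain ratios with confidence intervals. The ratio for B matters most.

3. Find what moved the fraction. With pooled counts, its odds ratio is the bag ratio divided by the chamber ratio. An unchanged bag catch and a halved chamber catch will double the odds, exactly as a doubled bag catch and an unchanged chamber catch would.

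4. Choose your conclusion. If B increases while the total holds or grows, steering is a reasonable interpretation. If B is level or lower and C drops, say that the fraction rose because the chamber held fewer perch, and that a larger bag catch has not been shown. A smaller total despite a harder exit suggests that the funnel deters entry, although you would need something like a camera at the mouth to measure that.

5. Quote expected catches for the arrangement your survey crews will use, and state that fish which left before lifting were never counted.

This caution rests on limited work with mosquito huts, where laboratories have had mixed results, and your funnel may really help. Check the interval for B, and set more nets if it covers both no change and a worthwhile improvement.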